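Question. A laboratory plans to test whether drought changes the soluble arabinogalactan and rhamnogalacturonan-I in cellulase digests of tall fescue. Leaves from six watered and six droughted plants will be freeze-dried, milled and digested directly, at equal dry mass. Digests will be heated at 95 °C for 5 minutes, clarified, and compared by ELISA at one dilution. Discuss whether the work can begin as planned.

Model answer. Differing leaf water content is the obvious concern, but loading by dry mass removes it. The weaker point is the assumption that a mixture keeps its composition when heated. Its members vary in stability, so the balance tends to shift towards the resistant ones. Thus a pepsin digest of lactoferrin, a milk protein, can seem a feeble antibacterial merely because it was heat-stopped, possibly through damage to its active fragments.

Here antibody binding takes the place of antibacterial potency. Both groups would probably read low, and a real drought effect could be missed if it lay in the fraction removed. Treating the groups identically does not bring that fraction back.

The plan needs changing, because this heat stop can deprive un-pretreated grass digests of much of their soluble arabinogalactan and rhamnogalacturonan-I signal. Precipitation of glycan-bearing proteins is the probable explanation.

The digests should be chilled on ice for 5 minutes, centrifuged at 4,000 × g for 15 minutes at 4 °C, and filtered at 0.2 µm. Single-use aliquots should be snap-frozen, kept at −80 °C and thawed on ice. Heating is acceptable only if heated and unheated no-enzyme controls, from both watering regimes, agree for each antibody group.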